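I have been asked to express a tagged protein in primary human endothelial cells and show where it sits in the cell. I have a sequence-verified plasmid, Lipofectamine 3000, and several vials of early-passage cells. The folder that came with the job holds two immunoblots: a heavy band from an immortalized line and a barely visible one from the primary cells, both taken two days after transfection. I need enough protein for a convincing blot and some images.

My first impulse is to add more DNA or leave the complexes on overnight. But extra DNA helps inconsistently, and overnight exposure can kill endothelial cells. Delivery is probably only part of the problem. Cytosolic DNA activates cGAS–STING and the kinases TBK1 and IKKε, and the resulting interferon response likely suppresses the transgene. Blocking those kinases for a day with MRT67307 should give me roughly four to five times more protein.

I can use fully supplemented medium throughout. For each well of a 24-well plate, I will do the following.

1. I will seed about 40,000 cells, aiming for 80–90% confluence the next day.
2. I will use only 2.5 µg DNA per million cells, which is 100 ng. It goes into 50 µL Opti-MEM with 0.2 µL P3000. I will combine this with 0.75 µL Lipofectamine 3000 in another 50 µL and wait 10 minutes.
3. I will add MRT67307 to 5 µM final, immediately followed by the complexes.
4. After 4 hours, or earlier if the cells look stressed, I will rinse and add fresh medium **with 5 µM MRT67307 again**. I must not forget this, because pretreatment or those first hours alone will not work.
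5. At about 24 hours, I will wash the drug out, since longer treatment adds nothing.
6. At about 48 hours, I will fix or lyse the cells.

This donor is new to me, so I will first titrate from zero to 5 µM at 100 and 200 ng DNA and keep the lowest doses that give enough protein in healthy cells. Empty-vector wells get identical DNA and drug exposure.

The support for this is mostly bulk immunoblots, so I will blot against a drug-free transfection, count positive cells, and check viability myself. I also need to see normal localization and a normal response to a known stimulus. If the project moves into inflammation, autophagy, or metabolism, I must verify recovery or change methods.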